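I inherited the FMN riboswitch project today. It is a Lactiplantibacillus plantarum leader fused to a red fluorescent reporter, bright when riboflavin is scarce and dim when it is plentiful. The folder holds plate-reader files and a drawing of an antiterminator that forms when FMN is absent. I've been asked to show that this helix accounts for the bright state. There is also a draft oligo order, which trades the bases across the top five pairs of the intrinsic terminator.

What catches my eye is that all five trades sit against the loop. The hairpin would keep its pairing, GC content and U-tract, but four in that position can already make a terminator leaky. If the cells stayed bright, I might discard a correct model.

I'll rewrite the order as a ladder of one, two, three and more trades from the top of the shared region, plus another ladder from the bottom. The warning number comes from a single purine switch, so I can't assume where mine will fail.

That means every rung, and the unmutated leader, needs a twin with the aptamer and upstream half of the antiterminator cut away. With F as the twin's fluorescence, B as plain cells and C as the same reporter without a terminator, (F − B)/(C − B) gives me readthrough. I'll only trust rungs that stay near the unmutated value, given my replicate noise and the switch's range.

Then I'll compare full leaders in low and high riboflavin. I want the earliest trusted rung that is dim in both, with the two ladders telling the same story. A bright rung with a leaky twin just means I damaged the terminator.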